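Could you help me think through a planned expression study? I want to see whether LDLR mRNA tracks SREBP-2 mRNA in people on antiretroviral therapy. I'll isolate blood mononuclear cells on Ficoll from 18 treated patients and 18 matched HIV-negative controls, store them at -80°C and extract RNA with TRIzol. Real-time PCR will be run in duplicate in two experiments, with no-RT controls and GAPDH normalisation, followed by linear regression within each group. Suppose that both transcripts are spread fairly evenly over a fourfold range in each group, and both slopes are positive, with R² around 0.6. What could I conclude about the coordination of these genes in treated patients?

The transcripts begin in a mixture of blood cells. Ficoll leaves most granulocytes behind and retains lymphocytes and monocytes in proportions that vary between donors. If one cell type is richer in both transcripts, composition alone could correlate them. However, a twofold difference in monocyte fraction cannot by itself produce a fourfold spread, even if monocytes supply all the signal. Composition could contribute, but is unlikely to explain everything.

During freezing, thawing and TRIzol extraction, some RNA degrades or stays at the interphase, and more is left uncopied during reverse transcription. These losses affect targets and reference broadly together and mostly cancel, provided that pellets thaw directly in TRIzol. Genomic DNA could travel with the RNA, but the no-RT controls would reveal it.

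Finally, both measurements are divided by the same GAPDH value, so variation peculiar to GAPDH moves them together. An even fourfold spread corresponds to a standard deviation of roughly 0.6 cycles, and an R² of 0.6 means a correlation near 0.77. To create this from unrelated transcripts, GAPDH would need about 0.5 cycles of independent variation, leaving each target only about 0.3. Technical error, roughly 0.1 to 0.2 cycles, is too small. Biological variation in GAPDH could inflate the correlation, but is a less likely explanation for all of it than shared regulation, since active SREBP-2 drives both LDLR and its own gene. Raw GAPDH cycle values at equal RNA input would help to size that contribution.

The supported conclusion is that LDLR mRNA tracks SREBP-2 mRNA in treated patients' mononuclear cells, as it does in controls, consistent with preserved coordination. The correlation is imprecise with 18 people, spanning roughly 0.5 to 0.9, and comparing slopes requires a group interaction term. The result does not establish causation, SREBP-2 protein activation or the same relationship in liver.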